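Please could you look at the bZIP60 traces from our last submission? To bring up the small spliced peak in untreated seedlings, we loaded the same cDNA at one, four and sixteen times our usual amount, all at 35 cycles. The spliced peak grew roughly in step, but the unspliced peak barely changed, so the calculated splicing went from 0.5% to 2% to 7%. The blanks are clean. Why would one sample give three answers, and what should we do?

The unspliced signal has almost certainly hit a ceiling. With the denominator stuck, the calculated splicing simply rises with input, so discard the 2% and 7% and don't trust the 0.5% yet. I don't have the traces here, but there are two likely causes.

1. The detector is saturated. This fits best, because the spliced product is still growing in proportion to input. Look in the raw data for off-scale flags, a flat or split top, or pull-up in other colours. Dilution or a shorter injection will fix it.
2. The unspliced product has plateaued in the PCR. By 35 cycles, an abundant product can reanneal to itself and stall while the rare one keeps amplifying. This needs fewer cycles.

To separate them, reinject the existing products at 1:10 and 1:50. If the percentages converge once the big peak is on scale, it was the detector. If they still differ, repeat your usual input at 24, 27 and 30 cycles, and choose conditions where a fourfold change in cDNA leaves the ratio unchanged.

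If both peaks won't fit in range, run two dilutions and correct for the dilution factor, use separate qPCR assays for each form, or report spliced copies per microgram from a standard curve of in vitro transcribed spliced RNA.

Whichever you choose, amplify genomic DNA replicates alongside at similar unspliced input and subtract their signal. Unspliced bZIP60 can itself give a small spliced-size peak, probably because of its double hairpin, and blanks can't reveal this. In untreated seedlings that could be your whole peak, so unless it clearly exceeds the control, report no splicing detected above background.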